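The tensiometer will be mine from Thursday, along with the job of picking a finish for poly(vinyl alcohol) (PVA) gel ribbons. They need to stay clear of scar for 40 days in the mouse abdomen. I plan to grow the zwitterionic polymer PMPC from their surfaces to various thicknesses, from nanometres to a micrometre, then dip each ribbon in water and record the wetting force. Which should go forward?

Normally I'd take the strongest wetting force, but that rewards the wrong layer. On PVA in the mouse abdomen, micrometre PMPC wets perfectly and makes capsules several times thicker than bare gel does. Nanometre PMPC hardly alters wetting, yet prevents encapsulation at 40 days, for reasons still unclear.

So I'll keep the chains short by adding free initiator, one part per ten of monomer, and confirm grafting by surface phosphorus. I'll implant these beside bare and initiator-only ribbons for 40 days, keeping the coating only if capsule frequency and thickness beat bare gel.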